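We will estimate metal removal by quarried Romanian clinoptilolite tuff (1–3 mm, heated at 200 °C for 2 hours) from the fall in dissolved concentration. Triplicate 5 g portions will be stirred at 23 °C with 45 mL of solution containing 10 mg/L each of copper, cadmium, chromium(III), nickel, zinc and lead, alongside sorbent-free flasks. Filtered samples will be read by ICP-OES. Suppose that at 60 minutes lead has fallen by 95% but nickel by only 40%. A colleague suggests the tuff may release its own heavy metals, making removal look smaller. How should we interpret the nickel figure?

Let's put numbers on the colleague's idea. Each flask starts with 450 μg of nickel, and 40% removal leaves 270 μg. If nickel had really been removed as well as lead, the tuff would have to supply about 250 μg, or 50 mg per kilogram. Even hiding ten percentage points takes 9 mg/kg. As a rough estimate, a silica-rich tuff holds a few to a few tens of mg/kg in total, mostly locked inside minerals. We'd expect only a small fraction to leave coarse grains in an hour at room temperature. What clinoptilolite readily releases is calcium, potassium and sodium, which ICP-OES distinguishes from nickel. Our sorbent-free flasks don't test leaching, but tuff in metal-free solution at the same pH would check it cheaply.

Do we need an artefact to explain the gap? Clinoptilolite strongly prefers lead, which sheds its hydration water relatively easily. Nickel holds its water tightly, exchanges slowly and competes poorly with the other metals. Diffusion into 1–3 mm grains also takes time, so the main caution is that 60 minutes may fall short of equilibrium. That limits what we call the number without making it wrong.

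We should therefore read the 40% as real, weaker nickel removal, about 0.036 mg per gram, assuming the sorbent-free flasks hold steady. Release from the tuff is very unlikely to change that conclusion. We should report it as removal at 60 minutes from this six-metal mixture, rather than as the tuff's nickel capacity.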